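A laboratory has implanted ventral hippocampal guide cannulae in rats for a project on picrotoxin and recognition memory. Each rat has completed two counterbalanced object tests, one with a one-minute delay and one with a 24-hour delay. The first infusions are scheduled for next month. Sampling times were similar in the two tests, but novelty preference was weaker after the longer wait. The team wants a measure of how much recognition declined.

Let T be a rat's total object exploration at test, and let p be the share directed at the new object. Novel time is then N = pT, and familiar time is F = (1 − p)T. Subtracting gives N − F = (2p − 1)T. Dividing by the total removes T, leaving D = (N − F)/(N + F) = 2p − 1, which is zero when there is no preference.

Reading a fall in D as forgetting requires comparable initial exposure and a comparable state at test. Ventral picrotoxin can violate both conditions, since even 100–150 ng per side can bring on seizure signs and curtail sampling in unstressed rats. That response is not uniform across laboratories and should be checked in a pilot when dosing begins.

These rats, however, have never been infused, and their sampling was matched. The ordinary reading therefore holds. Subtract each rat's 24-hour D from its one-minute D, test the mean difference against zero, and report its confidence interval. A reliably positive difference supports weaker recognition after the longer delay.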